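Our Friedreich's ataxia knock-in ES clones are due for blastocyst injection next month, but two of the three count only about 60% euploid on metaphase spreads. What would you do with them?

I'd inject the third clone, provided it is at least 70% euploid, and subclone the other two now. Clones at 60% can transmit, but they're borderline.

1. Count 30 to 50 intact spreads. Scattered counts below 40 often reflect preparation losses, whereas repeated 41s suggest a trisomy that will take over.
2. Plate the earliest passage at about 1,000 cells per 10 cm dish and pick 12 to 24 colonies per clone. Allow three to four weeks.
3. Keep subclones above 70 to 80% euploid, checking chromosomes 8, 11 and Y by copy number PCR.
4. Resize the GAA repeat, since it can shift during subcloning.

If time runs short, use the 60% clone without a recurrent gain as your backup and breed extra chimeras.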